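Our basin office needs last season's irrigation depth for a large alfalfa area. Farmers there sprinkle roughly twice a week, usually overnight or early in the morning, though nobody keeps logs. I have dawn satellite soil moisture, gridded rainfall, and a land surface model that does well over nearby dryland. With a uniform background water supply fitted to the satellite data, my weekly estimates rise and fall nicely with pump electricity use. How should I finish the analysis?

Redo the fit with twice-weekly pulses, and report the spread across plausible days and hours. In a land surface model, concentrated watering can sustain higher average moisture than an equal uniform supply, probably because constant light wetting loses more to evaporation. Your fit would close that gap with water nobody pumped. A gap of 0.01 cm³/cm³ can be worth 20% or more. Allow for an excess of roughly a third with twice-weekly watering, or half with daily morning watering. Tracking electricity use cannot exclude this, since inflated estimates can correlate beautifully.

For each schedule, run about 100 amounts per 16–24-day window, drawn evenly around a realistic value. Assign weights exp(−Σ(observed − simulated)²/(2σ²)), with σ the satellite error standard deviation, and normalize them. Take the weighted mean input, deduct rainfall, and resample states before continuing.

The effect has not appeared consistently across labs, and those sizes reflect a single model and site. Generate artificial readings from a known twice-weekly total, retrieve it with pulsed and uniform supply, and compare the seasonal bias.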